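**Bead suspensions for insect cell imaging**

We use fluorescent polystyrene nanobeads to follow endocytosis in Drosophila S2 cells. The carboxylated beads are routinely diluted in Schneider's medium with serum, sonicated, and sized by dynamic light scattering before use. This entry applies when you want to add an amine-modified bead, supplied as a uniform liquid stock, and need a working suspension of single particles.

1. Divide a fresh dilution, vortexing half and sonicating half, because settings that suit carboxylated beads can clump aminated ones in serum.
2. Size both immediately with a medium blank, since the effect is unconfirmed in Schneider's medium.
3. Skip sonication if it alone adds larger peaks. Vortexed beads can remain mostly single initially, even with almost no zeta potential.
4. Question the medium, concentration or stock if both halves fail, because sonication cannot explain that.
5. Use the suspension promptly and remeasure after imaging, as clusters also develop with time.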